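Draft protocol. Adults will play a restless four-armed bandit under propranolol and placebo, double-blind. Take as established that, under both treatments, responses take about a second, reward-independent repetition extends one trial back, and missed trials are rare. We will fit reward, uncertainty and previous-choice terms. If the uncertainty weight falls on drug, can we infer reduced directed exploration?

Comments. The model hard-wires a memory span, and when a built-in structure is wrong, the free parameters bend around it. Repetition from further back would masquerade as uncertainty avoidance, distorting the drug effect unless a decaying choice trace, with drug shifts on weight and rate, accounted for it.

That requires some older repetition to be left out. Here it stops at one trial under both treatments. A trace would have an update rate of one, which is exactly the proposed model. A clear fall would therefore support reduced directed exploration, and the analysis can proceed.

1. Estimate expected rewards with a Kalman filter.
2. Keep the previous-choice bonus, and fit hierarchical drug shifts on it, exploration and inverse temperature.
3. Report the group exploration shift with its interval.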